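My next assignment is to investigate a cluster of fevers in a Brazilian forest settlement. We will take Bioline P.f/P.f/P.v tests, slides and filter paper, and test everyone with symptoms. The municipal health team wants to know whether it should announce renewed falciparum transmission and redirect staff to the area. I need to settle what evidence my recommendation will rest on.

Most people would start by counting falciparum-labelled lines. Yet on this kit, some malariae and ovale infections light up only the falciparum pLDH line, so I could announce the wrong parasite.

I'll treat those patients immediately with falciparum cover, log their species as undetermined and collect blood for four-species PCR. Since labs get differing results, I'll also have our lots tried on PCR-confirmed malariae or ovale blood. If that lone line is our only evidence, I'll report malaria straight away and name falciparum only once it is confirmed.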